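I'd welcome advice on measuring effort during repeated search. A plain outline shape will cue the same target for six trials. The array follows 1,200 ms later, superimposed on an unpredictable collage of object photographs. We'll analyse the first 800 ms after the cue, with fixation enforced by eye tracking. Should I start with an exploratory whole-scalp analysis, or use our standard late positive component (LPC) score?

Eye movements are the obvious concern in cluttered search, but you enforce fixation during the analysed period.

Photographs give me pause, because richer stimuli can change which wave occupies a scoring window. As cues, they can evoke a frontocentral negativity that recedes with repetition, making voltage rise and effort seem to grow.

That requires a photograph to evoke the response being measured. Yours arrive 400 ms after the epoch ends, and are never the thing to be remembered. The response you score is to a plain shape.

Use your standard centroparietal LPC score, compare it across the six presentations, and interpret a decline as you normally would.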